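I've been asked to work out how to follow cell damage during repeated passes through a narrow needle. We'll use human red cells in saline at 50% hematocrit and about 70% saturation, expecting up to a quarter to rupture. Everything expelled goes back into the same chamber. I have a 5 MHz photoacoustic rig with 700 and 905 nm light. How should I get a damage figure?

Nothing leaves this sample, but its absorber moves from particles into solution. In a turbid material, equal amounts of absorber needn't give equal signals, probably because losing particles reduces scattering and changes where light is deposited.

Here the particles are red cells, and the direction is known from measurement: apparent hemoglobin drops about 1% for each percent lysed. If I assumed that conserved hemoglobin meant constant amplitude, I'd dismiss a usable readout.

So the signal tracks intact cells, and I need a baseline. For each donor I'll keep an unlysed reference and spin its hematocrit. With geometry fixed, I'll normalize both amplitudes for fluence and gain, solve for oxy- and deoxyhemoglobin, and add them to get T. The lysed fraction is then 1 − T/T0, where T0 is the reference value.

That formula tends to overestimate heavier damage, so I'll correct it with 0–30% standards, mixed from the reference and its fully lysed, clarified counterpart. I'll assay their total hemoglobin independently and set my detection limit from replicates, since 6% lysis may look like none.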